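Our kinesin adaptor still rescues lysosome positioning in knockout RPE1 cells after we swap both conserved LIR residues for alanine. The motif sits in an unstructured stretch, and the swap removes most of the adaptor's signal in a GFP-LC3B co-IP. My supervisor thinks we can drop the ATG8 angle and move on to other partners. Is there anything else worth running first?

Yes, find out what the mutant still binds. Such substitutions can disrupt LC3B binding yet spare other ATG8s that keep the protein working. Alongside your mutant, make a short deletion spanning the core and downstream flank, initially −1 to +8 with the aromatic residue as 0. Compare both with wild type against LC3A, LC3B, LC3C and all three GABARAPs, then repeat the rescue. Only a mutant strongly impaired for every paralog that wild type binds can argue for independence. Those boundaries come from one protein, so let your co-IPs confirm them.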